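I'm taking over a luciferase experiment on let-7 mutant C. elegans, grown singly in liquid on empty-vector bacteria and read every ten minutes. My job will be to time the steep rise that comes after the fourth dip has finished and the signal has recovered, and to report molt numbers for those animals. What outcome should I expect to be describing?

I'll be naming a physical event from a light curve, which is risky where two events look alike. A rise can mark failed shedding of the pharyngeal cuticle, and mistaking that for bursting loses a molt and exaggerates immediate death. But that pattern has the rise standing in for an expected dip.

Mine will come after a complete fourth dip, in a mutant well known to burst through the vulva as a young adult. Those are the circumstances in which the standard interpretation applies. I expect four molts followed by bursting, and I'll score them that way without a search for stuck cuticle. I'll give four as a minimum, as usual for animals that burst.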